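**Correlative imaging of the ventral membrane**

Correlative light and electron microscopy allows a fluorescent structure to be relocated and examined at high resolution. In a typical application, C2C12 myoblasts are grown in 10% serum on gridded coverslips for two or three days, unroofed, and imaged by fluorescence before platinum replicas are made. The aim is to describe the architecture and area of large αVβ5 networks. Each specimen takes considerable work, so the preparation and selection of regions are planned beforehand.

The substrate largely decides whether there will be networks to relocate. Vitronectin, the natural ligand, requires about ten days to produce large ones. For short cultures, use fibrillar collagen I, which requires one to three. As this advantage is documented only by representative images, screen both substrates by fluorescence on each of the first three days before making replicas.

Prepare an ice-cold mixture of eight volumes of collagen I (3–4 mg/mL) and one each of 10× DMEM and 10× bicarbonate–HEPES buffer, at pH 7.4. Following centrifugation (9,000 g, 3 minutes, 4 °C), spread it thinly across chilled coverslips. Hold these on ice for 5 minutes, gel for 30 minutes at 37 °C in 5% CO₂, and seed without drying.

Select and outline regions by integrin and stonin1 fluorescence, then transfer the outlines to the micrographs. Honeycomb clathrin lattices are conspicuous in replicas, but most network area lacks them. Trace lattices separately and express their area within the outline as a fraction of the outlined area.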